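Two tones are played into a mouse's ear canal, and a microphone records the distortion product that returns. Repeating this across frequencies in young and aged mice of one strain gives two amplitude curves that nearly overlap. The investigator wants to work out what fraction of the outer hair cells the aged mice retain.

The usual inference equates unchanged amplitude with unchanged cell number, but amplitude has no fixed relation to local number. The microphone receives the combined output of all contributing cells, possibly including more basal ones. Different populations can therefore yield similar signals. Indeed, well-hearing old mice can have nearly youthful emissions with roughly half to three quarters of the local cells absent, particularly toward the apex, which serves lower frequencies. The mechanism and generality remain uncertain. It follows that survival requires counts in labeled whole mounts, from apex to base: percent survival = 100 × aged density / mean young density at that place.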